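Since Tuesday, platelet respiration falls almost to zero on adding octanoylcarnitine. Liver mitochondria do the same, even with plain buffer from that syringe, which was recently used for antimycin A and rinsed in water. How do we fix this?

That syringe is almost certainly carrying antimycin A, which water won't remove. Reserve it for inhibitors and use a new one for octanoylcarnitine. Discard any stock it has entered since the antimycin, because that may now be contaminated too.

If you must reuse it, remove the plunger, soak the wetted parts in absolute ethanol, and flush at least ten times with fresh ethanol, then water. Wash chambers and stoppers three times with 70% ethanol, soak for 30 minutes in absolute ethanol, and rinse thoroughly.

Repeat your buffer test on respiring liver mitochondria, then try fresh octanoylcarnitine. If respiration is low before either injection, wash the chambers again. Keep separate rinse vials for inhibitors, and exclude readings taken after injections from that syringe since Tuesday.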